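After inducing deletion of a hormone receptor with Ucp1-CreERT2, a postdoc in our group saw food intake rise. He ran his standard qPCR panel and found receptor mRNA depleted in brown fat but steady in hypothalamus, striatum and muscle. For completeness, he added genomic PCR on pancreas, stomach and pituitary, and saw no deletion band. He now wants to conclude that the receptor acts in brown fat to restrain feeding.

A PCR result describes only the tissue that went into the tube. Genomic PCR improved his sensitivity, but he still chose organs for their likely role in feeding, and Cre activity need not follow that logic. Ucp1-CreERT2 can recombine in a small share of choroid plexus cells while a panel like his stays negative.

He should look first and choose samples afterward. That means crossing this same line to Rosa26-tdTomato, matching age, dosing and housing temperature, and including uninduced and Cre-negative mice. He should inspect organs widely for fluorescence, then examine sections, including ventricles with the plexus in place. Each labeled site needs its own test for the deleted receptor allele, because a red cell is only a candidate. If the receptor is lost somewhere it could influence appetite, he needs local deletion or an independent driver.

Meanwhile, his manuscript should list the tissues assayed and name the choroid plexus as a reported site he has not checked. Support for that site is thin and qualitative, and brown fat may well be the right explanation.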